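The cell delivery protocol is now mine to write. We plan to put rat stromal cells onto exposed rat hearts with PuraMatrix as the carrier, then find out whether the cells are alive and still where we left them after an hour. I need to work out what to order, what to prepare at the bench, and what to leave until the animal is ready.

What I most need to get right is a step to omit. A mixture at pH 4–5 looks as though it needs NaOH, yet neutralizing beforehand kills more rat fetal membrane stromal cells within ten minutes. Left acidic, it is as harmless as saline for an hour.

Could I use neutral gel after sonicating and spinning it? That is fine for brief work in a dish, but a beating heart sheds nearly all of it in an hour. Fragmentation, rather than pH, may be the reason. Whatever the cause, the acidic gel is the one that stays.

I must order 2.5% stock, because equal mixing would take a 1% stock below the 0.8–1.0% I need. At the bench I will sonicate it, still acidic, and add 14 µL of 57% (w/v) sucrose to 26 µL. A second tube will hold about a million cells in 40 µL of Hanks' balanced salt solution.

Salt sets the gel going, so I will keep the tubes apart until the heart is exposed, then mix gently and drip the unneutralized coating on immediately.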